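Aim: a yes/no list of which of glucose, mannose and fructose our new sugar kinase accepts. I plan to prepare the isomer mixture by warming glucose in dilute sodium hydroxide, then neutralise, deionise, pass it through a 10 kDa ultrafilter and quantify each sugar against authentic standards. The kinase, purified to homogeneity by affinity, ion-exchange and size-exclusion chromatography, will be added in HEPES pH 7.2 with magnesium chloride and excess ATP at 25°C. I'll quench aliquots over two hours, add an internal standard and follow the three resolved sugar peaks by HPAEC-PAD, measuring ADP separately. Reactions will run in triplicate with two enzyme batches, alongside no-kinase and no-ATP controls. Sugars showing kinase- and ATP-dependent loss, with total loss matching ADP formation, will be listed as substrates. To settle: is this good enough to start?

A shrinking sugar peak shows that the free sugar has disappeared, which need not mean that the kinase phosphorylated it. If the three sugars could interconvert, consumption of one would drain the others. That loss would depend on both kinase and ATP and would still match ADP formation, so it is the most serious way for a false substrate to appear.

Such interconversion needs a catalyst, however. The mixture is made with hydroxide, which is neutralised and removed, and isomerisation at pH 7.2 and 25°C should be negligible over two hours. No isomerase is used in the preparation, and meaningful contamination of a kinase purified by three different methods is unlikely. Any such activity would also tend to shift the sugar proportions in the no-ATP control. The alkaline HPAEC eluent offers little opportunity during a short run, and the standards receive the same exposure.

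Warm alkali also produces acids and minor sugars such as psicose. Deionisation removes the charged products, while appreciable phosphorylation of an unmonitored sugar would show as ADP exceeding the measured loss. Sugar phosphates are retained much more strongly than neutral sugars, so they should not refill the monitored peaks. ATP hydrolysis alone would yield ADP without sugar loss and could not satisfy the stated criterion. The internal standard and no-kinase control cover detector drift and nonenzymatic loss.

Competition could conceal a weaker substrate while a preferred one occupies the enzyme. With excess ATP, though, the preferred sugar can be exhausted, and the time course will show whether that happened and whether another then declined. Mannose will probably be the smallest component, but it is resolved and quantified separately, so its fractional loss should remain visible. As in any finite assay, a negative means no detectable turnover under these conditions.

The plan is good enough to start as written. Confidence is high that the listed sugars will be true substrates, and somewhat lower that extremely slow substrates will be detected.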